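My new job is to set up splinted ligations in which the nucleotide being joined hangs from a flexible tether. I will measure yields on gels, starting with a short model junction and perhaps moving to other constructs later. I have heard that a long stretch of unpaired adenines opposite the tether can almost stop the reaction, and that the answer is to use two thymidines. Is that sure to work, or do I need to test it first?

I can rely on it for dC tethered by hexaethylene glycol (HEG) at a short model junction, with T4 DNA ligase at 20°C. There, two thymidines give about 90% ligation in six hours. Filling the gap with any convenient bases would be a mistake, since six adenines give roughly 10 to 40 times less product than six thymidines, probably because they stay stacked and hold the junction out of reach.

For that system, I will combine 3.3 µM phosphorylated substrate, 1.25 equivalents each of splint and acceptor, and 4 µM ligase. ATP stays at or below 33 µM, because 1 mM lowers yield and leaves adenylated intermediate. I will include a mismatched splint and follow substrate, product and adenylate on a denaturing gel, looking for the adenylate about one nucleotide above substrate. If I need a longer spacer, up to six thymidines give high yields in 20 hours.

With another tether, base or ligase, or a long RNA or library, success is not assured. Tethered dT, for instance, can ligate substantially opposite G with two thymidines, whereas two adenines suppress that error. For such changes, I will compare two- and six-base spacers of thymidine and adenine, in duplicate, at 2, 6 and 20 hours. Two thymidines stay if they lead with good yield and reject mismatches. Otherwise, I will screen one to eight thymidines alongside two adenines, choosing by yield and mismatch rejection.

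For a new tether, that screen starts with the length spanning about 0.79 times the tether's extended phosphate-to-phosphate length. For n stacked bases, with m = n + 1, the estimated span in ångströms is d = √[(3.3m)² + (20 sin(17.3° × m))²].

I will start with HEG-tethered dC and use two thymidines straight away, saving the comparison for when the system changes.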